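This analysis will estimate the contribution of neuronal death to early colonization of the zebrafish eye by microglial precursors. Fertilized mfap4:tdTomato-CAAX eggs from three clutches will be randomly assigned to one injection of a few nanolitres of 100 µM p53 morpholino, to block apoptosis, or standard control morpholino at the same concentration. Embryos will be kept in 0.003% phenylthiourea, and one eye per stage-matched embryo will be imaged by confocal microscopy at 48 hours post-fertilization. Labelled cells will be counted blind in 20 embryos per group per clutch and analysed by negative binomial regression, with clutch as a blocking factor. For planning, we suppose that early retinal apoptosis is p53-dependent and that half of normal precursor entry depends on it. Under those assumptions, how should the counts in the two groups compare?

Consider what a retinal cell inherits from the injected egg. Morpholino spreads through the early blastomeres and is passed on at each division, so the cell carries it before the eye forms. Precursors then enter mainly during the second day, when some retinal cells would normally die and attract them.

The main question is whether that cell is still protected by then. A few nanolitres at 100 µM is roughly 2 to 3 ng, within the usual working range for p53 morpholino. Morpholinos resist nucleases, and cleavage divides the cytoplasm without greatly lowering their concentration. Dilution through growth becomes more important from about the third day onward. To erase the difference, suppression would have to fail through most of the entry period, whereas modest late escape is more plausible. Even 80% suppression would leave counts at about 60% of control. TUNEL or acridine orange staining of siblings would show how complete the block is.

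The embryo also sits in phenylthiourea, which can slightly reduce eye size and affect development. Both groups receive the same standard dose and are stage-matched, so it would have to alter death-dependent recruitment substantially to change the ratio, and there is little reason to expect that. A precursor that has entered the eye should remain there and stay labelled through brief anaesthesia and mounting, so the count should still reflect the preceding hours of colonization.

Under your assumptions, p53 morphants should have about half as many labelled cells per eye as controls. Expect a count ratio near 0.5, or roughly 0.6 with incomplete knockdown, corresponding to a regression coefficient of about −0.7 to −0.5. Sixty embryos per group should readily resolve that difference, and the remaining cells will mostly represent entry that does not depend on apoptosis.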